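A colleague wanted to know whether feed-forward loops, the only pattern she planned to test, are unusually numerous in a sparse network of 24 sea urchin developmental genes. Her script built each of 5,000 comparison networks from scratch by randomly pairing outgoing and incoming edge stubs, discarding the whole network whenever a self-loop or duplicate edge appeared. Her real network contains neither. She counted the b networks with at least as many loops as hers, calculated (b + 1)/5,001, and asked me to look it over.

Her analysis can go ahead as it stands. Motif significance needs replication across separate runs when random networks come from edge switching, because each is a modified copy of the last and thousands may cover only a narrow range. Her script starts afresh every time and rejects invalid networks whole, so the draws are exact and independent. There is no chain to become trapped, and comparing chains is unnecessary. She also tested the count itself, which matches her question. I told her to report her p-value with the fold enrichment and sampling procedure.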